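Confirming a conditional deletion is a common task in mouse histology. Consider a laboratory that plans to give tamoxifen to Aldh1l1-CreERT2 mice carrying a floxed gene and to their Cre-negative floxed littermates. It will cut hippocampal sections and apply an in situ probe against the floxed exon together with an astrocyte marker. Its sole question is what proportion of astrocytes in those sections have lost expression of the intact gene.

A signal scored within an identified cell reports on that cell, whatever has happened elsewhere in the animal. This is why ordinary cell counting answers the question.

The driver does require extra care in other work. It can lower a targeted protein in tongue nerves, so those nerves make an unsafe internal control, and a whole-animal phenotype cannot be assigned to astrocytes from this cross alone. Here, no nerve serves as a reference and no phenotype is being explained. Changes in peripheral nerves cannot alter whether a hippocampal astrocyte has lost the gene.

Process matched sections from both genotypes together. Identify astrocytes from the marker channel before viewing the probe, so that cells without signal are included. Set the detection threshold with a negative control probe, and score the cells blind to genotype. Calculate the fraction of probe-negative astrocytes for each mouse, using the Cre-negative littermates to show how often an intact cell goes undetected.

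Report that comparison as the measure of astrocytic deletion, and proceed without examining peripheral tissue.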